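Dear student,

Anyone using LysM-EGFP mice would naturally take the brightest cells for neutrophils, since monocytes glow less in healthy animals. Once Listeria infection is established in the spleen, however, the two immune cell types shine about equally, and the old threshold assigns one's behaviour to the other.

Heart researchers have similar trouble with Acta2, which marks activated fibroblasts in mammals. In surgically wounded zebrafish hearts, fibroblasts activate without detectably raising it, while the Acta2-positive cells that accumulate when a drug blocks regeneration lack a fibroblast label. In both fields, a badge that is reliable in one setting turns out to have other wearers elsewhere.

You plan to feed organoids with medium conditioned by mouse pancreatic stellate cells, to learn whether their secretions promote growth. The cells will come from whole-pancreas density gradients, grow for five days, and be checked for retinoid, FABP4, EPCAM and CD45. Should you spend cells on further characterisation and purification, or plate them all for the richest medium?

Your attribution depends on those four markers, as theirs did on brightness and Acta2. Here the other wearers are mesothelial cells, which coat the pancreas and can form around a third of a culture that passes all four. That figure is tentative, but whatever they secrete would be credited to stellate cells.

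Take the first course. When you are ready to condition medium, stain an aliquot for GPM6A (mesothelium) and SCA1 (fibroblasts), and measure mesothelial Msln and Upk1b alongside Dpt. If the mixture is appreciable, sort for retinoid and SCA1, rejecting F4/80, CD31 and CD45. Sorting may activate the cells, so compare Acta2 with unsorted cultures. Collect medium once Msln and Upk1b have dropped sharply and Dpt has held.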